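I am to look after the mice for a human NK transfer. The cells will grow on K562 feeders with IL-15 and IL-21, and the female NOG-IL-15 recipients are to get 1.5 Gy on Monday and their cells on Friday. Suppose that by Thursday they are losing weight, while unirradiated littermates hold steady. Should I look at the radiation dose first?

Weight loss in this model makes me think of the culture. NK cells injected straight from cytokine stimulation cause a passing drop 24–48 hours later, which is worse in irradiated mice and varies with the donor. Washing the cells and leaving out all cytokines for the last 2–4 days prevents it, though labs differ on this and it needs confirming with one's own cells.

But on Thursday the cells would still be in the incubator. Nothing about their preparation can affect a mouse that hasn't received them. The steady littermates point to the irradiation, so the ordinary suspicion is the right one.

The dose is a plausible culprit. NSG-IL-15 mice tolerate 1.5 Gy, but it may be too much for NOG-IL-15 mice, for which 0.9 Gy is a workable dose.

I would call the veterinary staff, apply our welfare limits and hold off injecting affected animals. Then I would verify the irradiator's settings and dosimetry, and book the next cohort at 0.9 Gy, four days before transfer.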